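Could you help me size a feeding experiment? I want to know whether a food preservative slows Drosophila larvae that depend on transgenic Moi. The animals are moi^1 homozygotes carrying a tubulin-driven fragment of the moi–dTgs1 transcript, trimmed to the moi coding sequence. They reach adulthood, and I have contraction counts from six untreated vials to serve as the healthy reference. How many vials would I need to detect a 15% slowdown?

Fix the reference before sizing the experiment. Moi and dTgs1 share one message, and moi^1 leaves only about half the normal dTgs1. Your construct restores survival but leaves that shortage, which itself slows contractions and could mask an effect of the preservative.

1. Rebuild the stock with the tubulin-driven genomic fragment carrying both coding sequences intact.
2. Run replicate dTgs1 blots on wild type, unrescued mutants and both rescued stocks, collected before the mutants die. Divide each band by its loading control, then by the wild-type ratio. Look for recovery to about 1.
3. Confirm that untreated larvae contract like background-matched wild type, and score wings on every emerging adult.
4. Check dosage with zero, one and two transgene copies in wild type, using insertion-site controls.

Then repeat your pilot with the new stock. For 80% power at a two-sided 5% level, you need roughly 16 × (s/d)² vials per group, where s is the standard deviation of vial means and d is 0.15 times the untreated mean. Your present counts could misstate both.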